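Seeing a substrate labelled by both a kinase and its "dead" mutant, a hasty reader credits some other enzyme. Yet in an unusual kinase, the standard disabling substitution can leave about half the activity, possibly because a rigid core tolerates it. A change meant to abolish function may only reduce it.

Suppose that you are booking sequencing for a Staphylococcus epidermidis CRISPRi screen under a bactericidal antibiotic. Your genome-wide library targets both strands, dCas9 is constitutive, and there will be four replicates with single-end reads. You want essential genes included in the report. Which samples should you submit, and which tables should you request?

Both choices depend on whether your supposedly inert reagents are inert. Template-strand guides, like that mutant, keep some function, and highly dosage-sensitive genes respond to it. In S. aureus, such guides against ribosomal genes shift collectively toward tolerance. We suspect your species behaves similarly. A report confined to strong guides would miss this, since those against the ribosome drop out early.

Ask for a separate template-strand table, grouped by function and scored against non-targeting guides, and read it as a collection of partial loss-of-function alleles. Submit initial, untreated and stressed samples. Stressed versus untreated will reveal any ribosomal enrichment, while untreated versus initial should show a modest growth cost if the knockdown is real. Reserve time to verify survival by absolute colony counts.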